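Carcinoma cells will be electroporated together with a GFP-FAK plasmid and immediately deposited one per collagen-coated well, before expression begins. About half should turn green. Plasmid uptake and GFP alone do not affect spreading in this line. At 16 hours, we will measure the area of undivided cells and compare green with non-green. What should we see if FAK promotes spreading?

Pulse damage is the usual objection, but both groups receive the same pulse.

The draft does draw its controls from the transfected population, and controls reached by a treatment can obscure its effect. DNA damage assays suffer similarly when repair inhibitors raise breakage in the control cultures. In mixed FAK spheroids, negative cells can even detach more than positives, turning the result backwards.

Influence from neighbours, however, needs shared junctions, matrix or medium. These cells are separated before any transgene product is made. Expect green cells to be larger if FAK promotes spreading, and proceed as drafted.

1. Image all wells with identical settings.
2. Classify each undivided cell by GFP and measure its area.
3. Report green minus non-green for each independent electroporation.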